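Antibodies against 9-O-acetyl-GD3 also detect proteins

Antibodies against the ganglioside 9-O-acetyl-GD3 (CD60b) detect numerous proteins on Western blots of human pre-B acute lymphoblastic leukemia cells, including bands near 100 and 75 kDa. Expect bands even though the named antigen is a lipid, and do not identify the ganglioside from antibody binding alone.

The 100 kDa band contains nucleolin, some of which carries 9-O-acetyl sialic acid that survives SDS-PAGE and transfer. The antibodies likely bind because these sugars resemble those on the ganglioside. Proteins may therefore add to flow cytometry or tissue staining, by an unknown amount. The antibodies could instead bind denatured protein regardless of O-acetylation, in which case blots would say little about intact cells.

If your conclusion depends on which molecule is stained, probe replicate lysate strips with the antibody after active or inactive 9-O-acetylesterase, including an isotype control and confirming acetyl removal with a 9-O-acetyl sialic acid probe, such as esterase-inactive hemagglutinin-esterase Fc. Bands lost only with active enzyme are O-acetylated proteins that could add to staining, persistent or isotype-positive bands reflect other binding or background, and a blank blot makes a protein contribution less likely.

To confirm the ganglioside itself, first try thin-layer immuno-overlay or mass spectrometry of a lipid extract. Avoid alkali, which removes O-acetyl groups. Finding the lipid establishes its presence, but not its share of the staining.

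If you need to characterize a band, this is a workable route.

1. Lyse cells in 1% Triton X-100 at pH 7.4.

2. Enrich on Cancer antennarius lectin with 50 mM calcium chloride, and elute with 200 mM citrate. Blot the input, flow-through and eluate. Expect a few bands in the eluate, with many reactive proteins and much nucleolin left unbound.

3. Treat the eluate with Clostridium perfringens sialidase, alongside a buffer control. Expect the 100 kDa band to disappear and nucleolin to shift to about 75 kDa. The glycan antibodies still detect a doublet there, so this sialidase does not provide a blank control.

4. Immunoprecipitate the candidate, alongside an IgG control, and blot with the glycan antibody. Use mass spectrometry for unknown bands.

This pattern holds for clones D1.1 and M-T6004 in patient-derived US7 cells. M-T6004 binds immunoprecipitated nucleolin, while D1.1 probably recognizes it, judging by size, lectin capture and sialidase response. Related antibodies also bind glycoproteins elsewhere, including in T cells, so check before assuming lipid specificity with another clone or cell type. The antibodies remain appropriate for detecting the ganglioside among separated lipids.

By default, report cell staining as antibody reactivity, and say the ganglioside is present only after confirming it in a lipid extract.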